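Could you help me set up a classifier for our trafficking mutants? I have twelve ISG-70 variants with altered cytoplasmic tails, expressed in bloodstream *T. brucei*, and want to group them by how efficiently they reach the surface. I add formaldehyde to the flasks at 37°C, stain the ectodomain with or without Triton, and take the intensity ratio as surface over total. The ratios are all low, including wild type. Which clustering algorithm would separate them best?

Hold off on clustering, because those ratios probably reflect your fixation. ISG-70 can become undetectable in cells fixed warm, most likely because the VSG coat gets cross-linked on top of it. Triton does not restore access, so your measure of total protein is compromised too. No algorithm can recover that missing signal.

1. Regrow the lines and get them cold before adding formaldehyde. This is the decisive change. Pour each into five volumes of ice-cold PBS, pH 7.5, with 10 mM glucose and 40 mM sucrose, then spin and wash at 4°C.
2. Resuspend on ice, double the volume with cold 6% paraformaldehyde, and keep at 0°C for 10 minutes.
3. Give two washes, let the cells adhere to poly-lysine, and block for an hour in 5% BSA plus 0.1 M methylamine before staining.
4. Validate on wild type first, imaging both fixation temperatures identically. VSG or tubulin staining won't tell you whether it worked.

The evidence here is only qualitative, so check a few new ratios against membrane-impermeant biotinylation before you group the mutants.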